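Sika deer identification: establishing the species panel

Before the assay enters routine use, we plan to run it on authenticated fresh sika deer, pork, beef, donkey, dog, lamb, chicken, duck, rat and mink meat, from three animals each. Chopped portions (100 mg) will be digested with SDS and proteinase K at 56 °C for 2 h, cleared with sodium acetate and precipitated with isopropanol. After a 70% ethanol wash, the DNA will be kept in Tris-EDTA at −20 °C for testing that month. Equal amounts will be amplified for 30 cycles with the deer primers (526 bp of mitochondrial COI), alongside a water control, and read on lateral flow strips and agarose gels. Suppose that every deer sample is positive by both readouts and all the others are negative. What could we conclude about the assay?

The negatives indicate specificity only if the other meats supplied amplifiable DNA, so it is worth considering whether fragmentation could explain them. That would require almost every mitochondrial template to be broken within a stretch of about 500 bp. Fresh meat digested with SDS and proteinase K typically yields fragments many kilobases long, with many mitochondrial copies per cell, and a month in Tris-EDTA at −20 °C causes negligible damage. The deer samples also undergo the same handling and amplify from the same amount of DNA. Degradation that ruined all 27 other extracts while sparing all three deer extracts is not a credible explanation.

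The negative water control argues against reagent contamination, and agreement with the gels shows that the strips are reporting the expected product.

We could conclude that, under these conditions, the assay detects sika deer in fresh meat and does not cross-react with pork, beef, donkey, dog, lamb, chicken, duck, rat or mink, whether it is read by strip or by gel.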